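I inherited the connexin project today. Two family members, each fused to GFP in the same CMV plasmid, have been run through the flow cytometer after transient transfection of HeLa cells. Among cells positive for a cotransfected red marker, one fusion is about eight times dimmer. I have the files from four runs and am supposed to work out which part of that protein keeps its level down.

The natural first move is to swap domains and see where the dimness goes. That assumes the plasmid treats both inserts alike, though. A backbone can suit one coding sequence and severely limit a close relative, perhaps through interplay with the 5′ untranslated region. I could spend months mapping something that vanishes in another plasmid. The red marker only reports delivery.

So I will first put both fusions into a backbone with a different 5′ untranslated region, leaving GFP and the Kozak sequences alone. I will run the four combinations in parallel from two preps apiece, with identical gates and signals within the detector's linear range. After subtracting autofluorescence, I will divide the dim fusion's median by the bright one's for each backbone and compare those ratios over repeat runs.

A ratio that moves means the construct matters, and one near unity removes my reason for making chimeras. A stubborn gap would justify looking at mRNA and degradation. Nobody can give me good odds from the sparse evidence, so I need to look.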